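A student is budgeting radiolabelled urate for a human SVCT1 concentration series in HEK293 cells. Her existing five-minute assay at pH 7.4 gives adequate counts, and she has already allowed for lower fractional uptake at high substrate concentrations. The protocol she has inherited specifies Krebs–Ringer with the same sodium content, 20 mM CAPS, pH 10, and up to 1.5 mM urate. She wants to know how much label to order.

**Does this buffer require extra label?** Probably not. Five-minute SVCT1 uptake is about equal at both pH values, while alkali dissolves more urate.

**Why not order 2.5 times as much?** That assumes dianion formation and stress leave 40% activity, which can underestimate transport more than twofold.

**What should precede the order?** Because evidence is limited, she should compare mock-subtracted uptake per milligram of protein at 10 µM in both buffers. If cells stay intact and the ratio is near one, with a reasonably narrow confidence interval, her budget stands.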